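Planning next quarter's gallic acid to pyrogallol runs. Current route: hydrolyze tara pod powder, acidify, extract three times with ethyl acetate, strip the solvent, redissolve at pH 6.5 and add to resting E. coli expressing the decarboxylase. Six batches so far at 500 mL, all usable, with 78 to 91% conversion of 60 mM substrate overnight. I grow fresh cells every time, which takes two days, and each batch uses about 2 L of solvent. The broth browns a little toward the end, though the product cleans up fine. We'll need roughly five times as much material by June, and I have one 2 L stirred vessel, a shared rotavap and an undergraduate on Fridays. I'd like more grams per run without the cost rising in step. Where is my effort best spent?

Put your effort into feeding more substrate to the same cells. Running 1.5 L with a cumulative 100 mM already gives five times your present batch. Start at 60 mM and add portions as it clears, trying for 150 to 200 mM in a small trial first. Hold pH 6.5 with acid, since decarboxylation raises it, and blanket with nitrogen, vented for carbon dioxide, to limit browning.

Next, replace the gallic acid extraction with crystallization, or solvent will grow with output. Filter a concentrated hydrolysate hot, acidify, chill overnight and wash the crystals with cold water. Stockpiling these is a good Friday job. If recovery is poor, extract just the mother liquor with recycled ethyl acetate.

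Finally, compare frozen pellets with fresh cells. If activity holds, one large growth can supply several runs.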